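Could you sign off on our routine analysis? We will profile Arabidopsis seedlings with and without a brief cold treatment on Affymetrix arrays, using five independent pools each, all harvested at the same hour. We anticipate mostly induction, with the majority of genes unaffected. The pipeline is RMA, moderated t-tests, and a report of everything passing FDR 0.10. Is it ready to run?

Circadian differences often spoil plant comparisons, but your matched harvest covers that. I would hesitate over going straight from normalization to testing when the response is largely in one direction. Making unlike distributions match probably pushes unchanged values off centre, to different degrees at different signal levels, and good replication can make even a slight push significant.

With cold-induced genes tipping the balance, steady transcripts could be reported as mildly responsive. They could even outnumber your true hits.

Add a check for the intensity-dependent skew that can survive RMA. Plot log2 difference (M) against average log2 expression (A), both between groups and for each array against a 25% trimmed-mean reference. If the cloud bends away from zero, remove the control probe sets and reduce the rest to 5,000 in four equal cuts. At each cut, rank afresh within arrays and discard those with the greatest rank variance across all ten. Fit each array's lowess curve to this one set, with span 0.25, and subtract it from all that array's values. Run the t-tests after confirming flatter plots and lower replicate variance.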